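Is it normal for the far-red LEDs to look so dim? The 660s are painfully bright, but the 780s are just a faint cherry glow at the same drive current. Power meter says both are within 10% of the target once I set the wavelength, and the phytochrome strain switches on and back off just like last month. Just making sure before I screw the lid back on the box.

Yes, that's completely normal. Your eyes are roughly a few thousand times less sensitive at 780 nm than at 660 nm, so the same optical power looks like a faint cherry glow. With the meter on target and the strain switching both ways as before, you have good evidence that the LEDs are doing their job.

Just avoid staring into the 780s or turning them up by eye, because they emit far more than they appear to and won't make you blink. Jot down today's currents and meter readings for future comparison, and go ahead and screw the lid back on.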